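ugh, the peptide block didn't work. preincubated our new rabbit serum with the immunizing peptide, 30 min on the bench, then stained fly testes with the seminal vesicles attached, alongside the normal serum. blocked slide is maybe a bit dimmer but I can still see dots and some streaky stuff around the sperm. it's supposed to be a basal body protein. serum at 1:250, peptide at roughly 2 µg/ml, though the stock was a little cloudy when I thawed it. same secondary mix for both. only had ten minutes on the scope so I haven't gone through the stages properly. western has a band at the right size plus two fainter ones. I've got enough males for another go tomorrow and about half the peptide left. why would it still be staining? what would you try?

My best bet is an incomplete block. At 2 µg/ml for 30 minutes you were on the light side, and the cloudy stock suggests even less was dissolved. Alternatively, other antibodies in the serum are staining: rabbit sera often label centrosomes and sperm tails. You could have both, with real dots and background streaks. Dots at the base of mature sperm nuclei could also be your secondary, since many goat and donkey IgGs bind there by themselves.

First, give today's slides a proper look at identical exposures, comparing spermatocyte centrioles and the basal bodies at early spermatid nuclei. If those fade while other dots and streaks remain, the block worked.

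For tomorrow, get a portion of the peptide dissolved with brief sonication, adding a little DMSO if it's hydrophobic. Incubate serum at 1:250 with 20 to 50 µg/ml overnight at 4°C, starting tonight. A 100 µl mix needs only 2 to 5 µg. Spin for 10 minutes at top speed and use the supernatant. Run mock-blocked serum with matching solvent, secondary alone, and preimmune serum if available, ideally with a centriole co-stain. Check mature sperm on the secondary-only slide, as earlier stages can look clean. If they have dots, try an alpaca VHH nanobody or chicken IgY secondary, testing it alone too.

Save some of both mixes for western strips. If the right-sized band disappears but staining persists, that staining is probably unrelated to the peptide, and I'd affinity purify the serum, provided the secondary alone is clean. If the band stays, suspect the peptide or the band's identity. Even successful competition only shows peptide binding, so confirm eventually with mutant or RNAi testes.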